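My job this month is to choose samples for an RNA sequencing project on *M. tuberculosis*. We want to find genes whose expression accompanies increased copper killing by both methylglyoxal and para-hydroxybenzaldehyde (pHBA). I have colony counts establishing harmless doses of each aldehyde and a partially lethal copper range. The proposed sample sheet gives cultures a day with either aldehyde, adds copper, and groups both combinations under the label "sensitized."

Most people would keep that uniform treatment and intersect the two gene lists. But I could then be pooling sensitized cells with protected ones. A day of pHBA increases copper killing, whereas advance methylglyoxal appears to reduce it. Methylglyoxal sensitizes when added with copper, which is when pHBA seems protective.

I need survival data before assigning labels. I will test each aldehyde both 24 hours before and together with several copper doses, including time-matched untreated and single-agent controls. After 10 days at 37°C, I will plate undiluted through 10⁻⁶ and calculate I = log10(combination / aldehyde only) − log10(copper only / untreated), using bounds below detection.

A condition earns the label "sensitized" only if I is reproducibly negative, aldehyde alone is harmless and copper-only survivors are countable. I expect to choose early pHBA and simultaneous methylglyoxal, each sequenced with its own controls.

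The protective effects are poorly documented. If my counts confirm them, those conditions get a separate group. I will treat induction of defenses by early methylglyoxal as an unproven hypothesis.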